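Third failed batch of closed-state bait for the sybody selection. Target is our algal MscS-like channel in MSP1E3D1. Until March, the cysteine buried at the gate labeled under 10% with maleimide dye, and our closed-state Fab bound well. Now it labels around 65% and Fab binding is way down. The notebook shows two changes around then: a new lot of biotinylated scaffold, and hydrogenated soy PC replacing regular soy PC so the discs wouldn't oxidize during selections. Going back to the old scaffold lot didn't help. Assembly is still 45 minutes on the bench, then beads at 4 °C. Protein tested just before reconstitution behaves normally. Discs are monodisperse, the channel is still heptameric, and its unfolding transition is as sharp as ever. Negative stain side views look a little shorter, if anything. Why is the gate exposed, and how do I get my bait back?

The hydrogenated PC is almost certainly responsible. It is mostly DSPC and melts at around 53 °C. Despite its long chains, DSPC assembled into discs on the bench can hold MscL in a flattened, expanded state, and the same effect would fit your intact, shorter heptamer with an exposed gate. The mechanism is unproven, but your discs may be short of lipid, leaving the rest stretched across the area fixed by the scaffold and the channel under tension. The rigid chains may also fail to fill the channel's lipid pockets, and emptying those favors opening in MscS. Alternatively, the gel-phase bilayer may be forcing a different nonclosed conformation.

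All have the same fix, which is a fluid lipid. I'd use POPC, which oxidizes far more slowly than soy PC. Dissolve it until clear in cholate at twice the lipid concentration, try 80, 100 and 120 lipids per scaffold, and incubate for an hour on ice before adding beads. Avoid assembling hydrogenated PC hot, since that risks the channel and the lipid will gel again on cooling.

Run regular and hydrogenated soy PC alongside, using one protein prep, and look for labeling under 10% with restored Fab binding. If you want the mechanism, a phosphate assay on channel-containing discs will reveal underfilling. If only soy PC rescues it, return to that, with argon, 0.1 mM EDTA and single-use aliquots.

Before selecting, confirm that the bait stays closed through a mock selection, and omit Tween, which can strip lipid. Keep the failed batches for counterselection against sybodies that aren't specific for the closed state.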